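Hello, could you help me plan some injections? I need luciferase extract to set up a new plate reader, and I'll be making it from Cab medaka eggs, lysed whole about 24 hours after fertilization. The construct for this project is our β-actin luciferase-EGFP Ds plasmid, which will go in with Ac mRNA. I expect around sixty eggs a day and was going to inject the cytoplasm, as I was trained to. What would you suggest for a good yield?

Go ahead with the cytoplasm. Your promoter settles the question.

The usual site does sacrifice yield when people make one-day Cab lysates from an ef1αA Ds plasmid with Ac mRNA. For them, moving to the yolk brings between three and four times the luciferase activity. Your plasmid is driven by β-actin, and it gives at least as much activity from the cytoplasm as from the yolk. You also keep more eggs, about eight in ten against seven in ten, so switching sites would cost you material for no return.

Make up the plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL, and inject the cytoplasm while the eggs are still at one cell. Note how many you inject, and put a few aside uninjected for a background reading. Keep them all at 28°C. The next day, pick out the fluorescent eggs and lyse them whole, preparing the blank in the same way.

Work out the activity above background per injected egg from that first batch, then schedule as many mornings of cytoplasmic injection as the plate reader work needs.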